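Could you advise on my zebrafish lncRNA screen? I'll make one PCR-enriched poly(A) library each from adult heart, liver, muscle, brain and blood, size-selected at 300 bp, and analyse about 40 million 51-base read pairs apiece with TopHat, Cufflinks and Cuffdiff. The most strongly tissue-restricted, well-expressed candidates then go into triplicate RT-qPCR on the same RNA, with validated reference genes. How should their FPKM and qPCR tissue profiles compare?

Let's follow one candidate molecule. Once extracted, its abundance is fixed, provided the RNA is kept intact. Both methods draw from that same tube, so the fish's physiology cannot change between them. On one route, our molecule is captured by its tail, fragmented, copied, size-selected, amplified and mapped. On the other, it is reverse-transcribed and a short stretch is amplified.

Could the sequencing route invent tissue restriction? Our molecule may be favoured or penalised for its GC content, length or mappability, but it has the same sequence in every library, so those biases largely cancel across tissues. Sampling is also too small an effect. A 1 kb transcript at 20 FPKM yields roughly 800 fragments from 40 million mapped pairs, so we wouldn't see almost none elsewhere by chance. Choosing the most extreme candidates exaggerates their ratios a little, but distortions of around twofold won't erase differences of fiftyfold or more. Cufflinks can misassign reads between isoforms, so we should compare gene-level values and put primers in well-supported exons.

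Our molecule also has different company in each tissue. In blood it competes with abundant globin messages, and in muscle with contractile transcripts, which lowers its share of the reads. qPCR measures it against reference genes instead. That could shift tissue ratios severalfold and reorder the weakly expressing tissues, but it is unlikely to displace a strongly dominant one.

We should therefore expect the profiles to agree closely, with the same top tissue and little or no expression elsewhere for most or all candidates. Exact fold differences will vary, and qPCR will often detect traces where FPKM is zero. We can compare them by scaling each profile to its highest tissue. Because the RNA is shared, agreement validates the measurements in these samples, while consistency between fish would need fresh RNA.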